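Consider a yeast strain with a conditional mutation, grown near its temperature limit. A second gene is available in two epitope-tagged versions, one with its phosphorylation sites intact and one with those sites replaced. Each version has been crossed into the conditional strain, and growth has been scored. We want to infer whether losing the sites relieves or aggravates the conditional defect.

Growth reflects the whole protein, including anything fused to it. In the conditional background, let B be growth with the native protein, m the effect of the substitutions, t the effect of the tag, and i any effect requiring both.

- Untagged wild type gives B.
- Tagged wild type gives B + t.
- Untagged mutant gives B + m.
- Tagged mutant gives B + m + t + i.

Subtracting the tagged control from the tagged mutant leaves m + i. If i opposes m and is larger, the sign reverses, however many replicates we run. The untagged pair isolates m.

We must therefore transfer only the substitutions, scarlessly, to the native locus and sequence the entire gene, including its stop codon. We then repeat the cross and spot tenfold dilutions of independent doubles beside single-mutant siblings, on both sides of the temperature limit.

Evidence for such reversal is limited to net1-6cdk and is partly unpublished. To estimate i for another protein, measure all four genotypes and subtract the untagged difference from the tagged difference.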